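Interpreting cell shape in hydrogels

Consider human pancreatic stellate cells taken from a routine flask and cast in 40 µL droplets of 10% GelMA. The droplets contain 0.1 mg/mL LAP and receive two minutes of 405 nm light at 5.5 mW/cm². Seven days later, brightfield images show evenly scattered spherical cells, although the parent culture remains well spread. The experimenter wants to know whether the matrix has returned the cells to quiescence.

Shape cannot answer this question, because dead and dying cells are also round. Stellate cells tolerate such amounts of LAP or light separately, yet the combination can halt proliferation and kill a large fraction of them. Crosslinking radicals are the presumed cause. A live/dead stain must therefore precede any conclusion about quiescence.

The remedy is applied before embedding. Incubate the attached cells at 37 °C for two hours in medium supplemented with 5 mM N-acetylcysteine, using a stock adjusted to pH 7. Remove it with three changes of PBS, harvest, and promptly cast and cure as before. The order matters, since an antioxidant mixed into the precursor can consume the radicals needed for gelation, whereas preloaded, washed cells allow the gel to set.

Within a week in ordinary medium, pretreated cells should become star-shaped and link into networks. Some will still die, so confirm the benefit against droplets of untreated cells. Little is established for softer gels or longer cultures, and the same check should be repeated under those conditions.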